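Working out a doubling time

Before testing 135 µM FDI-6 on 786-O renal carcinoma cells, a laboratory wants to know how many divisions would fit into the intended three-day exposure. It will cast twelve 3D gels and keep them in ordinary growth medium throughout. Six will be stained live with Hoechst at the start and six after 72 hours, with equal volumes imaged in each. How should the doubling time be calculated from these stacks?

Most people would count nuclei at both times and take the ratio. To see whether that works, consider how cells become detected objects.

Let a volume contain N cells, of which a fraction u shows no nucleus. If each remaining cell contributes an average of k stained objects, the count is C = N × (1 − u) × k. Nuclear counting therefore gives N when u is near zero and k is near one.

After three days of 135 µM FDI-6, 786-O cells in gels have a u of about one half, and fragmentation can push k above one. Such cultures call for matching Hoechst to cell bodies seen by calcein staining and transmitted light.

These twelve gels, however, never meet the compound. However it causes the signal loss, it cannot do so here, and C can stand for N.

Exponential growth with doubling time T gives C₇₂/C₀ = 2^(72/T). Taking logarithms yields T = 72 × ln 2 / ln(C₇₂/C₀), in hours. Count nuclei as usual and insert the mean count for each time.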